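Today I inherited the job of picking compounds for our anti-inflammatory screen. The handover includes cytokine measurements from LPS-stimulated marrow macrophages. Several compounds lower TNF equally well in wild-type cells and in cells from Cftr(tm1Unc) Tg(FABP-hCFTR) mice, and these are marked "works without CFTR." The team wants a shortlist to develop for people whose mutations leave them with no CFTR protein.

The shortlist depends on those mutant cells having no CFTR, and the strain name gives me reason to doubt that. FABP-hCFTR was put there to rescue the intestine, but macrophages express it too. A compound that needs CFTR could therefore pass in both columns. Rescreening more of these mice, even against controls carrying the same transgene, would leave that possibility open.

My first need is a different marrow source. Transgene-free nulls and their wild-type littermates fit our intended patients best. F508del or G551D lines would need checking for gut correction and a functional test of deficiency, since they can retain RNA and protein. Should obstruction make nulls impractical, I'll use LysM-Cre deletion, match the controls for Cre, and quantify deletion.

Next I'll examine both the old and new macrophages. DNase-treated RNA goes into two RT-qPCR assays, one specific for the disrupted mouse region and one able to see human CFTR. Wild-type macrophages and human epithelial cells that express CFTR will be my positives, while tubes lacking reverse transcriptase will reveal DNA carryover.

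I may have to settle for cross-species primers. If they amplify when the mouse pair doesn't, I'll suspect the transgene and sequence the amplicon to exclude a residual mouse message. For abundance, I subtract reference Ct from CFTR Ct to get ΔCt, subtract wild-type ΔCt from mutant ΔCt to get ΔΔCt, and calculate 2^(−ΔΔCt). That holds only if the two species amplify about equally efficiently. A blot with an antibody against both proteins follows, with transgene-free null lysate alongside.

For now I'll relabel the hits "active in cells lacking mouse Cftr and probably expressing human CFTR." Functional rescue hasn't been demonstrated, and the compounds may well hold up. They earn a shortlist place by lowering TNF in verified deficient cells.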